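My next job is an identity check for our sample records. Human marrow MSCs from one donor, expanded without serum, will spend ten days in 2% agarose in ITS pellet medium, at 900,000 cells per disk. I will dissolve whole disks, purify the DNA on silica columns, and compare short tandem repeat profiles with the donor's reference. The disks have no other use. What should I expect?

Agarose carried into the PCR would be the obvious nuisance, but the columns remove it.

What catches my eye is a recipe for clustered cells being fed to isolated ones. Cells can need more from their medium once separated, possibly because contact was sustaining them. These very MSCs can die in agarose within ten days unless the induction medium includes some defined expansion medium, such as 5% SPE-IV. Many of mine may well be dead at harvest.

For that to mislead me, though, my answer would have to depend on how many cells live or what they make. Dead and living cells from one donor carry the same alleles. Profiling uses short amplicons and about a nanogram of DNA, while each disk starts with several micrograms, so even heavy losses leave plenty.

I expect a match, provided the labels are right. I'll feed the ordinary medium and extract as planned.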